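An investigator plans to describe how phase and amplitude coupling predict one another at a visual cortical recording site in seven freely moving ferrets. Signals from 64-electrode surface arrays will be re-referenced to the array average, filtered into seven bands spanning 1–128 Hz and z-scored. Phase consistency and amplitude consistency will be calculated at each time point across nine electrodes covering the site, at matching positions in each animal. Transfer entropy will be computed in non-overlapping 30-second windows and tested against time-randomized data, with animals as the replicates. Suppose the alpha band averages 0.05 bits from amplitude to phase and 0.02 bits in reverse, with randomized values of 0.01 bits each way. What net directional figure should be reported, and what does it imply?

Subtracting the randomized baseline leaves 0.04 bits from amplitude to phase and 0.01 bits in reverse. Because the baselines are equal, they cancel in the directional difference.

One concern is that a different set of nine electrodes might give a different direction. That would matter for a claim about cortex generally, but the question concerns one visual site, and these electrodes cover it at matching positions in every animal. Placement errors would have to move the group systematically onto tissue with different dynamics to reverse the result. Small offsets are much more likely to add variation between animals.

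A second concern is that both measures derive from the same filtered, average-referenced signals. Their mathematical relationship and differing autocorrelation can produce asymmetric prediction, which time randomization does not control for. This could account for much or even all of the difference if it were interpreted as one neural process driving another, and that claim would require surrogates preserving the spectra and cross-spectra. The stated aim, however, is to describe how the measures predict one another, which does not require identifying the cause.

The figure to report is a net 0.03 bits from amplitude to phase in the alpha band, alongside both directional values and the uncertainty across the seven animals. If consistent across ferrets, it means that at this site past amplitude consistency improves prediction of phase consistency, beyond phase consistency's own history, more than the reverse. It describes a local predictive asymmetry and does not establish causal drive or a cortex-wide rule.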